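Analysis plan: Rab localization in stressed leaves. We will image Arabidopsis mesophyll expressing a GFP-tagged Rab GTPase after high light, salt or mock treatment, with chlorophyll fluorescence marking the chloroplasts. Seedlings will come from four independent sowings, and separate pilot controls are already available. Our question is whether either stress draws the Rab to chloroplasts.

The choice of endpoint will follow from line profiles across chloroplasts, inspected separately for each stress. Rab-bearing vesicles could gather just outside the chlorophyll mask, leaving Manders coefficients flat. They would also brighten any surrounding background ring, making normalized enrichment fall during recruitment.

If peaks coincide throughout, we will use overlap. Otherwise, all groups will receive a proximity score. After median filtering, top-hat filtering and thresholding, we will count chloroplast pixels (m), Rab pixels (p) and their union (u) in sliding square windows. We will average min(m/p, p/m) × (m + p)/(2u) over windows containing both signals, then compare sowing means.

Window width will be fixed beforehand as the power of two, between 4 pixels and one cell width, that best separates the pilot controls. We will report threshold sensitivity and the number of excluded windows.

Support for this index is narrow, and light moves chloroplasts, so we will also compare puncta-to-chloroplast distances with random placements in the same cytoplasmic region. A negative conclusion will require unchanged proximity and a confirmed stress response.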